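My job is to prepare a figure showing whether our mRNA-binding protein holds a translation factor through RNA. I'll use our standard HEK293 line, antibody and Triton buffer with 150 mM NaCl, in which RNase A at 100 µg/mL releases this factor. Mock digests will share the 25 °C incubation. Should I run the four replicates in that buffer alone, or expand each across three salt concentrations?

The obvious worry is that warming the lysate breaks up the complex, but the mock digests get the same warmth and account for that.

What gives me pause is relying on an enzyme to enter an assembled particle. Where a target is tucked away, an agent can miss it and leave it seeming immune. Some mRNA-protein particles behave like this at 150 mM, probably because they're compact, so their RNA-bridged partners pass for RNA-independent.

For that to fool me, though, the partner has to stay bound after digestion. Mine comes off in these very conditions, so the enzyme evidently reaches the RNA that matters. There's no resistance for extra salt to explain.

I'll use the standard buffer alone, with one digested and one mock tube per replicate. After washing them identically, I'll blot for both proteins and plot the factor/bait ratio with RNase relative to the mock.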